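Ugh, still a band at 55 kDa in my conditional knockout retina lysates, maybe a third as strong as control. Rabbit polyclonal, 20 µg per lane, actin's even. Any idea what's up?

Most likely it's real protein from cells that didn't recombine. Whole retina includes cells outside your Cre lineage, such as vessels, astrocytes and microglia, plus any that escaped deletion, so a third remaining is quite plausible. Staining mutant and control sections is the quickest check. Signal confined to patches or untargeted cell types would explain it, and sorting reporter-positive cells should give a cleaner blot.

Next is a comigrating background band. Mouse IgG heavy chain from residual blood runs at 50 to 55 kDa, so run a secondary-only blot. If the band appears, use a cross-adsorbed secondary and perfuse with PBS. If it doesn't, the polyclonal could still be recognizing something else, which a knockout-validated antibody to another epitope would reveal.

If deletion was recent or tamoxifen-induced, the protein may simply not have turned over, so try a week or two later. Also check whether removing the floxed exon leaves the frame intact, since a small deletion could look full length.

On the next gel, include 5, 10 and 20 µg of control and normalize to total protein, because actin often saturates at this load. If the antibody stays ambiguous, run RT-qPCR with a primer inside the floxed exon. About a third of the transcript remaining would support unrecombined cells.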